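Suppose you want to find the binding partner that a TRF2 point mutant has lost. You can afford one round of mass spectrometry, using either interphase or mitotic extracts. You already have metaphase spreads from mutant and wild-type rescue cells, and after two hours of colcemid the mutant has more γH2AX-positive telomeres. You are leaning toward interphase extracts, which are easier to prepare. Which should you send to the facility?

Before choosing, count damaged telomeres in untreated interphase nuclei from both lines, checking that TRF2 knockdown raises the count and wild-type rescue lowers it. Your two-hour spreads report interphase damage only if mitotic deprotection still takes about four hours, and changing a single TRF2 residue can apparently shorten that wait. If mutant nuclei match the rescue, the extra metaphase foci point to accelerated mitotic deprotection, so send mitotic extracts. If they exceed it, interphase extracts make sense. Skip this count and you could spend your budget on the wrong phase.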